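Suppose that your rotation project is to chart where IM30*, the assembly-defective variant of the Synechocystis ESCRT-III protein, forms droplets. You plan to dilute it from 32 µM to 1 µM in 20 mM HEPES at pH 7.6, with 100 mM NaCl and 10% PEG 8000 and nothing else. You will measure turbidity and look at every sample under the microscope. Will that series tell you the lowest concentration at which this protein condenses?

It will. The protein to worry about is wild-type IM30, whose assembly into barrels makes it aggregate in this mixture. It takes 3 M urea to disassemble it and bring out droplets. But look at which protein you have. The mutation has already done that job, and adding urea would only reduce its condensation. So read turbidity at 350 nm after five minutes, and look for spheres by differential interference contrast after fifteen. Expect droplets from roughly 4 µM upward, and run the series just as you planned it.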